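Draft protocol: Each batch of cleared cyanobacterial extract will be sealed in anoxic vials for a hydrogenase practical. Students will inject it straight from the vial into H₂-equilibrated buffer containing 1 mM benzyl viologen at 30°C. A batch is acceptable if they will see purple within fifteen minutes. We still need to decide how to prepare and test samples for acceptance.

Comments: This puts a whole soluble extract into an enzyme assay, where accompanying substances can make activity look smaller than it is. With hydrogenase, small inhibitors or residual oxygen probably contribute to low rates and a stall near half an hour. Anyone measuring sustained activity should desalt anaerobically and add 2.5 mM reduced glutathione.

Suppression misleads only when you want to know what the enzyme could do without it. You are asking what these vials will do as supplied, so any inhibition belongs in the answer. Test them untreated.

1. Take three vials per batch, stored as they will be for the class.
2. Inject the students' volume into their assay mix, beside a buffer-only blank.
3. Accept the batch if all three turn purple within fifteen minutes and the blank stays colourless.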